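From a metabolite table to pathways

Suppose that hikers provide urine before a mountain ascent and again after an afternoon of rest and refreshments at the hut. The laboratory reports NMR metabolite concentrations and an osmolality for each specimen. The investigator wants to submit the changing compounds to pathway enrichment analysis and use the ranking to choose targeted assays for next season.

A pathway ranking inherits the errors in its input. Rehydrated hikers may pass very dilute urine, and routine division by osmolality then inflates every signal that failed to dilute. A constant background appears to triple when osmolality falls to a third, and a few such signals can promote an irrelevant pathway.

Begin by establishing which compounds qualify. Review spectral fits in the weakest urine and count results below the quantification limit at each time. Omit compounds that become broadly unmeasurable. Flag occasional low readings, and handle nondetects as censored instead of filling them in.

Then regress log raw concentration on log osmolality, both overall and at each time, since a true increase can mask dilution in pooled data. A slope close to one supports division. Set aside compounds with little spread and a slope close to zero. There is no established threshold, so consult the confidence intervals.

Divide, log-transform and test the qualifying compounds, and use that whole qualifying set as the enrichment background. Before ordering assays, reexamine any leading compound whose profile follows 1/osmolality.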